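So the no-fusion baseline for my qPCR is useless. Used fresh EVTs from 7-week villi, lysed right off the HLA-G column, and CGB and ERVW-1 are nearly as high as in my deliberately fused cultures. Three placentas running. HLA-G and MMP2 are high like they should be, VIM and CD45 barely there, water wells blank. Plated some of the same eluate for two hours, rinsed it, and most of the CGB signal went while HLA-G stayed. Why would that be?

Your eluate most likely contains syncytiotrophoblast fragments. Digestion breaks the syncytium into multinucleated pieces rich in CGB and ERVW-1 RNA, so a few go a long way. They stain weakly for HLA-G, may be bound or simply trapped in the column, and escape your VIM and CD45 checks. They attach poorly, so rinsing removes them while EVTs stay. Two hours is also very quick for EVTs to lose most of a transcript.

For the next prep, I would do the following:

1. Check the eluate by bright field with Hoechst for multinucleated bodies, roughly 25 to 80 µm across. Confirm the source by running eluate, attached cells and pelleted rinse side by side. CGB should follow the rinse, along with syncytial markers such as CYP19A1.
2. Reduce carryover by discarding the first short digest if EVT yield allows, adding DNase and using Percoll. Fragments can survive Percoll, a 40 µm filter and a second column, so pick them out of the eluate with a micropipette, or trial a strainer around 20 µm, checking for EVT loss.
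3. Make the attached cells your baseline. Plate on fibronectin for two hours, rinse three times and lyse, and start the fusion cultures the same way.
4. Check that ERVW-1 falls too. EVTs express some syncytin-1 and CGB, so expect a floor above zero. Include DNase treatment and a no-RT control, since water wells cannot reveal genomic ERVW-1 amplification.

If you need unplated cells, pick the small mononucleated ones or sort live, nucleated, HLA-G-positive singlets, and recheck by microscopy before lysis. Either way, score fusion directly with a membrane and nuclear stain against time-matched untreated cultures.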